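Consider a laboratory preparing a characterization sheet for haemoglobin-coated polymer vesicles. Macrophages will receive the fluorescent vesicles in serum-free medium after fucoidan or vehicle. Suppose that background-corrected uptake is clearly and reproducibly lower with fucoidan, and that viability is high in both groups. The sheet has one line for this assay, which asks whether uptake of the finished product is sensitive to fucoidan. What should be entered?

The entry should be yes, and the ordinary two-group comparison is enough to support it.

Fucoidan competition becomes hard to read when coated uptake stays flat or increases. High doses raise uptake of bare PEGylated polymersomes in serum-free RAW 264.7 macrophages, so a lack of inhibition does not by itself exclude a receptor. Bare particles, tested with and without the same dose, are needed to interpret such a result. They are also needed before inhibition can be attributed to the coating.

In this case, uptake clearly falls in healthy cells, and the claim concerns only the product's sensitivity to fucoidan. A boost to uptake cannot produce a fall. Whatever bare vesicles might do, the statement would remain true, since it assigns no role to haemoglobin or to any particular receptor.

Calculate percent inhibition as 100 × (1 − F/V), where F and V are the background-corrected median fluorescence values with fucoidan and vehicle. Give the dose, the medium and the variation between replicates, and record the product's uptake as fucoidan-sensitive.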